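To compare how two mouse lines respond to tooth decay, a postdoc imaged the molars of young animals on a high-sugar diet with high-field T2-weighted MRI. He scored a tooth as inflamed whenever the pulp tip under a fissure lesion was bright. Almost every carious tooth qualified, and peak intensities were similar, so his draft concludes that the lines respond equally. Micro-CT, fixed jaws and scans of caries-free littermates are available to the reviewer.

The draft never asks whether healthy teeth would pass the same test. In young rats, sound pulp horns are routinely bright without inflammatory cells and look much the same under moderate caries. As inflammation advances, the bright territory grows without a detectable increase in its peak. If mice behave similarly, both of his measures could match between lines that differ considerably in disease. The rat evidence is limited and its transfer to mice is unproven, so he must check with his own material.

He should begin with the caries-free littermates, mapping horn brightness for each line and age and setting some teeth aside. If his present rule calls healthy molars inflamed, it has to go.

Next, he should sort lesions by micro-CT into middle-third, inner-third and exposed groups, and compare lines within each. Teeth with open apices belong in a separate analysis.

He can then follow the signal through consecutive slices, provided the resolution separates horn from chamber. Brightness limited to the normal horn area leaves early pulpitis undecided. Extension through the coronal pulp suggests spreading inflammation. A dark pocket at an exposure suggests severe inflammation, although his original rule would score it negative.

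For intensity, he should use the pulp maximum just under the lesion divided by the deep masseter maximum on the same slice, after verifying muscle stability with T2 maps. A mean is pulled down by included dentin, and an oversized region lets bright neighbors conceal a dark pocket. To quantify spread, he could try the proportion of coronal pulp above a muscle-normalized threshold, with the threshold and normal limits set from littermates. That measure should be labeled unvalidated.

Finally, the sound teeth set aside must come out negative, and matched sections should show inflammatory cells in the extended bright areas and dark pockets, using markers suitable for mice. Any claim about the earliest response should rest on those sections.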